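A treatment can wreck a specimen and spare the one detail your detector needs. Take fluorescent lactate sensors in fly brains. You'd expect them to require living tissue, yet resting differences between genotypes remain visible after brief cold fixation, possibly because the sensor's shape is preserved.

Or take antibodies against a sugar-bearing lipid of leukaemia cells. You'd expect a protein blot to leave them nothing to bind. Instead you get numerous bands, probably because proteins bear similar sugars, and those come through electrophoresis and transfer.

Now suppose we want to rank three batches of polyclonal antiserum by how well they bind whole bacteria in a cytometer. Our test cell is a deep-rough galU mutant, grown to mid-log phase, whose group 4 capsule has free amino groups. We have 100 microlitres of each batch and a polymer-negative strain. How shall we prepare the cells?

You'll want to shield the antigen from chemistry, and that instinct often underrates what survives. Our counterpart of the sensor is the capsule, which still binds polyclonal serum after formalin. What no analogy could tell you is that live cells do worse, staining faintly and unevenly, probably because capsule comes off. You could reject a good serum over a roughly handled tube.

So fix first. Those amino groups probably let formaldehyde fasten the capsule down. After one gentle spin, with no washes, agitate the cells in PBS with 0.5% formalin overnight at room temperature. Check initially against live portions. Wash out the fixative, titrate each batch from 1:500 to 1:10,000, and compare separation from identically fixed polymer-negative cells.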